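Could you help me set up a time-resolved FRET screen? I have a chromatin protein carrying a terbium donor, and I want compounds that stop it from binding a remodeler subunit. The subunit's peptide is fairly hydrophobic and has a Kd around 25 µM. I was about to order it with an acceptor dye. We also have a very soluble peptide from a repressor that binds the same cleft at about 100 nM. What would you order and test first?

Put the acceptor on the repressor peptide. As in polarization assays, the tracer only needs to report whether the cleft is occupied. Your remodeler peptide would form little complex at nanomolar concentrations, raising its concentration would increase background, and dye could make it insoluble. Check that the labeled repressor stays dissolved, measure its Kd, and use it near that concentration. Then titrate unlabeled remodeler peptide toward 500 µM, solubility permitting, and require FRET to fall toward background. That is your displacement control. Confirm hits against the remodeler itself by pull-down.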